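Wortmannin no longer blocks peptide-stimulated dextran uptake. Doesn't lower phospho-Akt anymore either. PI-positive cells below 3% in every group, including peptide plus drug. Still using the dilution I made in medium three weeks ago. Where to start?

Start with fresh wortmannin, because your three-week-old dilution is almost certainly inactive. Wortmannin is unstable in culture medium, losing activity over minutes to hours at 37 °C, and refrigeration won't preserve it for weeks. Losing the phospho-Akt effect as well says that PI3K is no longer being inhibited, while the low PI staining argues against dextran entering through damaged membranes.

Use an unused frozen DMSO aliquot, or dissolve new powder at 1 to 10 mM in anhydrous DMSO. Store single-use aliquots at -20 °C, dry and dark. Dilute immediately before use, ideally in serum-free medium, pretreat at 100 to 200 nM for 30 minutes, and keep the drug present during the dextran pulse.

For the quickest check, compare vehicle, the old dilution and fresh drug, each with and without peptide, with DMSO matched at 0.1% or less. Collect lysates 5 to 15 minutes after stimulation for phospho-Akt Ser473 and total Akt, and measure uptake in parallel wells. If you can, include LY294002 at 20 to 50 µM as a more stable PI3K inhibitor.

- If fresh wortmannin blocks both readouts, the old dilution was the problem and you can carry on.
- If only LY294002 works, your wortmannin stock has probably degraded too, so replace it.
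- If neither lowers phospho-Akt, check the dilution calculations and antibody specificity, using serum-starved and insulin- or EGF-stimulated cells as controls.
- If phospho-Akt falls but uptake persists, consider surface-bound dextran or PI3K-independent uptake. A 4 °C control will reveal binding, and 25 to 50 µM EIPA will test for macropinocytosis. Check whether the peptide lot or cell passage has changed too.

For incubations beyond an hour or two, replenish the wortmannin or use LY294002. Repeat any experiments that relied on the stored dilution, since even the early ones may have received much less active drug than you intended.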